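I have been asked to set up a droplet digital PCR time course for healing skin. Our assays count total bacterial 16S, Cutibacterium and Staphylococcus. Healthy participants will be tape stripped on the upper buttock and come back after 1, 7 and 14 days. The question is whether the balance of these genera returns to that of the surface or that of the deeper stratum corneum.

Most people would start by swabbing the new wound and calling that the deep community. But about 15 strips generally take this site below qPCR detection. Droplets cannot restore bacteria that left on the tape, and a ratio built from a few background positives could make normal recovery look abnormal.

I therefore need two different depths, about 10 strips for the deep reference and 15 for the injury. Reports from different labs disagree, and my assay has its own detection limit. I will pilot 0, 5, 10 and 15 strips and settle on the deepest level that stays clearly above air-exposed swabs.

On day 0, I will mark three 2 cm² patches on one buttock for 0, 5 and 10 strips, subject to the pilot. Each gets one immediate sampling of about 50 firm strokes with a moist swab. Opposite them I will make three wounds, leaving each unswabbed until its visit so I do not remove cells I mean to count later.

I will plot each person's genus ratios against both their surface and deep references.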